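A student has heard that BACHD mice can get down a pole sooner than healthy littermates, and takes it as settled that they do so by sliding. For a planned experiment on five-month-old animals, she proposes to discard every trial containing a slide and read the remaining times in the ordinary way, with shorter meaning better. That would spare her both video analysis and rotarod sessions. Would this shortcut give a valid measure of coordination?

Begin with what the clock adds up. For a pole of length L, an average speed v while moving, and total pause time P, the descent time is

T = L/v + P.

The gap between groups is therefore a gap in moving time plus a gap in pausing.

Sliding could shorten T by raising v, but that is only one possible explanation. Another is that anxious mutants head straight for safety while controls stop to explore, which changes P. Discarding slides leaves any such difference in place, so impaired mice could still finish first. It also throws away errors that belong in the assessment.

Neither term measures coordination directly, so she needs both a breakdown of the time and separate evidence of motor ability. The steps follow from that.

1. Film mutants and littermates at the intended age on her own pole. Results differ between labs, so the direction itself needs checking.
2. Score T, P, slips, slides and falls without knowing genotype.
3. Run the same animals on the rotarod, where earlier falls indicate impairment even in fast finishers.
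4. Compare genotypes with two-sided tests, keeping the sliding trials in. Shorter times with more errors or a rotarod deficit mean that time alone misleads. Equal times with more errors mean that it misses the deficit.
5. If mutants are faster, repeat the comparison without sliding trials. A gap that disappears points to sliding.
6. Separately, return to all trials and compare T − P. A gap that disappears now means that controls pause more, though it doesn't show why.
7. If mutants are instead slower, even on T − P, the usual reading is reasonable.

Her shortcut is step 5 alone, which tests her explanation only when set beside the full data. She should keep the camera and the rotarod, and accept a shorter time as better coordination only when errors and rotarod performance agree.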